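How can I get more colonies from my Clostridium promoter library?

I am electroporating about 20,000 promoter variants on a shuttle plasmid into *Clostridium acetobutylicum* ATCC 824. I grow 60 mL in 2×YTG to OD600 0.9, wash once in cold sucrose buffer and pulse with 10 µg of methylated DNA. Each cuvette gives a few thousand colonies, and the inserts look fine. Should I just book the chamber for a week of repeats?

Harvest earlier first, because cells near OD600 1 can transform poorly and repeats add colonies slowly. Grow about five times more culture, 320 mL, and collect it at OD600 0.2–0.25. Wash twice in ice-cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%. Pulse as before and recover for at least four hours. Spare cells reportedly tolerate storage at −80°C.

The gain may reach a thousandfold or more, but results differ between labs. Compare both preparations with a control plasmid and equal recovery times before spending your library.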